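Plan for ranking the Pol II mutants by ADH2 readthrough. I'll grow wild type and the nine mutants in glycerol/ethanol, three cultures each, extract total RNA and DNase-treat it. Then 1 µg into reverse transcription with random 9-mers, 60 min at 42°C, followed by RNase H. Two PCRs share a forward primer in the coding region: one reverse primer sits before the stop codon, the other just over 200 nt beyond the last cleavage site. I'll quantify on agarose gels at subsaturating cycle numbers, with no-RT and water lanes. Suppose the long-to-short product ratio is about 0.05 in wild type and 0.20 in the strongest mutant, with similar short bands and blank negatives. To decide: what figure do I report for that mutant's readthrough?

Random 9-mers prime on either strand, so an antisense RNA spanning both primer sites would give the same long product as readthrough RNA. To explain this result, though, it would have to rise specifically in the mutant to a sizeable fraction of the ADH2 message. ADH2 is strongly derepressed in glycerol/ethanol, and the similar short bands show that it remains so in the mutant, whereas yeast antisense transcripts are generally scarce and unstable. A small background shared by both strains would, if anything, shrink the fold difference. Antisense is therefore not a realistic explanation, and the blank no-RT lanes exclude DNA carryover.

I'll report about fourfold more readthrough than wild type (0.20/0.05), with the mean and spread of the three cultures. The 0.20 goes down as a long-to-short product ratio, since the two amplicons differ in copying efficiency and staining and it isn't a literal percentage of polymerases. Those factors cancel between strains, so I'll rank all nine mutants by fold change over wild type.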